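Staining the nerves on a fly's flight muscle is meant to reveal whether their connections decay with age. But the usual stain marks membrane, with or without intact synapses, and branches can hold their length or grow while losing synaptic proteins. Plenty of stain can remain on a failing nerve.

Sequencing a pool of bacteria with edited essential genes is meant to reveal which mutations are tolerated. Sampled early, it also counts cells that will later vanish, probably because spare enzyme delays the harm. My note on both readings is that being detectable is an easier test to pass than being functional.

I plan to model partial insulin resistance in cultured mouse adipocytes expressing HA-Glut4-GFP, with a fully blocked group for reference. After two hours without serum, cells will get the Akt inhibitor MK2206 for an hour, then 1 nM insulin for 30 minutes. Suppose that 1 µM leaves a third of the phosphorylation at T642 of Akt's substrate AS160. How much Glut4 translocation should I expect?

I would be estimating what still works from what still shows up, which runs high when the final job demands more than the signal does. My band corresponds to the stained branch or the lingering sequence, and Glut4 delivery to the sound synapse or the viable cell. So "a third" may be generous, and my partial model could be a complete block. Unlike the bacterial case, though, I have no reason to think that waiting would close the gap, whose cause here is unknown.

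The size of the gap has to come from this system: 1 µM MK2206 can abolish translocation while substantial T642 phosphorylation persists. I should be ready for essentially none, and check, since labs disagree. I'll run half-log steps from 0.01 to 10 µM, with and without insulin, and measure surface HA/GFP in unpermeabilized cells. The half-blocked condition will probably lie below 0.1 µM. For the reference, erasing the band risks an overdose, so I'll take the lowest dose leaving under 10% of the vehicle response, and confirm that inhibitor-resistant Akt2-W80A restores translocation there.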